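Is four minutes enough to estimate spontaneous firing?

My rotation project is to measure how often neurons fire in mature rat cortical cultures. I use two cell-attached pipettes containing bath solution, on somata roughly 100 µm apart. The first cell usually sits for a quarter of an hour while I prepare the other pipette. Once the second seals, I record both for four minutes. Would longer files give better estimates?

**Best answer:** What stands out is that your file begins right at the second seal, which cancels the first cell's rest. Landing a pipette mechanically provokes a calcium wave, and neighbors that respond remain unusually excitable for minutes, despite bath solution in the tip and unchanged input resistance.

Start later. Log both cells 10 minutes after your last seal or failed approach, and certainly no sooner than 5. For the newly sealed cell this is a precaution, so check in one-minute bins that both rates are level by then.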